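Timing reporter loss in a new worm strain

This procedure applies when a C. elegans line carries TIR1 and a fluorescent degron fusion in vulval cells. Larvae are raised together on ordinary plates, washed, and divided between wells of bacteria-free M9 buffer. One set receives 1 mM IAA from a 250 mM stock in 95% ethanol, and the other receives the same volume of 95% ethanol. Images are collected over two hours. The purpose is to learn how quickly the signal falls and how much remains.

Use IAA as described. Auxin preparation becomes a nutritional concern when worms feed on bacteria grown in its presence. At around 4 mM, either IAA or NAA from ethanol can give poorer lawns than K-NAA from water. These larvae share their food beforehand and have none in either set of wells, so treatment cannot create a difference in food supply. No lawn comparison or change of reagent is needed.

1. Split a single synchronized population between the wells. Reporter levels can change during development, so both groups must start at the same stage.

2. Add 4 µL of stock per milliliter of final volume, and give controls 4 µL of 95% ethanol. Both then contain 95 × 1 / 250 = 0.38% ethanol, which keeps any solvent effect equal.

3. Mount fresh animals from both groups at 0, 30, 60 and 120 minutes. Fresh animals avoid accumulated bleaching, and parallel controls account for time spent in buffer.

4. Keep illumination and exposure fixed, without saturating the brightest cells. Intensities cannot otherwise be compared.

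5. Outline the vulval cells and subtract nearby background. An outline of the entire worm includes the gut's own glow, which hides part of the loss.

6. Divide each corrected value by the mean of the solvent controls at that time. This gives the fraction remaining, and one minus that fraction gives the depletion.

7. Image untreated animals with and without TIR1. The receptor alone has no detectable effect on some targets but removes roughly half of others, and sometimes more with the mIAA7 degron.

8. Plot the fraction remaining against time, and record the auxin, solvent and dose so that others can repeat the measurement. Stay at 1 mM unless depletion is insufficient.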